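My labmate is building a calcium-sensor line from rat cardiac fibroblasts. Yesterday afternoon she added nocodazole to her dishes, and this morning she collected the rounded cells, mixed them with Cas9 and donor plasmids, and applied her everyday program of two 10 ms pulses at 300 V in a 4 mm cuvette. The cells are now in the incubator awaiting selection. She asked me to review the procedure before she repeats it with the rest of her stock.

Drop to about 250 V for arrested cells, and hold the arrest to 15 hours. Overnight nocodazole sharply lowers pulse tolerance, so today's cells may be mostly dead. She should compare live transfected counts at 225, 250 and 300 V before repeating.

Because pretreatment contributes little knock-in, she could instead put 70 µg/ml nocodazole in the cuvette with untreated cells, pulse normally and plate drug-free. Apparent knock-in might quadruple, though evidence covers only one mouse reporter line and other groups report mixed outcomes. A matched DMSO control will show whether her cells benefit.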